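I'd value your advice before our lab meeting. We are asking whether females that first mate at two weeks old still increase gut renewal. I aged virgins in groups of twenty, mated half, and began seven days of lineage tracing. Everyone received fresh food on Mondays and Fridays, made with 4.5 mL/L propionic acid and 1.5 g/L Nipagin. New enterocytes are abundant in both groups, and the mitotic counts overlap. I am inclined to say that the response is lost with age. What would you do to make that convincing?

I would start by establishing whether your virgins were really at rest. Losing the response and raising the control can both give a ratio near one. Abundant new cells after seven days make me suspect the control, given that normal replacement takes about a month.

Your recipe can allow a slimy microbial layer to grow in virgin vials. Mated females produce larvae, which are thought to keep it down by stirring the food. Virgins may therefore be renewing their guts in response to microbes while their sisters respond to mating.

Begin with a trial of twenty virgins per vial at your usual temperature, keeping the Monday and Friday changes. Inspect the food daily for gloss or stickiness. Should a layer appear, double the Nipagin to roughly 3 g/L for all females, including during ageing, and equalise the solvent. Supply new vials daily or on alternate days, shortening the gap if slime survives. The dose is supported only by working experience, so make sure the surfaces stay clean and the flies live and lay normally. Bear in mind that both extra preservative and frequent transfers alter the microbiota.

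Next, run virgin and delayed-mating groups under the old and revised care in parallel. Include young females as a positive control. Write down each vial's appearance at transfer, specify in advance that slimy vials will be left out of the main estimate, and list those losses for each group. Keep their guts for the diagnostic comparison of regimes.

Collect phospho-histone H3 counts at matched times after mating, along with the tracing. Examine absolute levels, then estimate mated/virgin ratios using one value per vial.

If cleaner food lowers the virgins and reveals a response, your first result probably reflected their housing. If both older groups are low, verify mating, sampling time and the response in young flies. I would argue for loss with age only once clean controls give a confidence interval that excludes a worthwhile increase in the older females.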